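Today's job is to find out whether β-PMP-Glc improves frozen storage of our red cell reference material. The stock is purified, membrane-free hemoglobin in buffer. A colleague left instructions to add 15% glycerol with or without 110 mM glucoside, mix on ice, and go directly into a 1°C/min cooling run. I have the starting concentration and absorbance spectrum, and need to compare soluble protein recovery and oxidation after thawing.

This recipe would worry me with intact red cells. For them, this dose needs about 5–10 minutes at room temperature, and cold or immediate freezing can give more lysis than glycerol alone. But my stock is purified protein. It has no membrane to cross or rupture and no cell volume to disturb, so I have no reason to add a warm hold or an incubation series.

I will go ahead as instructed. I will make matched replicate aliquots on ice, confirm that the glucoside is dissolved, and start cooling. Both sets will have the same storage time and thawing conditions. Afterward I will spin out any precipitate and calculate recovery as 100 × soluble hemoglobin after thawing / soluble hemoglobin before freezing, allowing for dilution.

I will also determine methemoglobin from the spectra, since soluble protein can still be oxidized and any free para-methoxyphenol could contribute. The difference between the two sets can then be read directly as the additive's effect on this preparation.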